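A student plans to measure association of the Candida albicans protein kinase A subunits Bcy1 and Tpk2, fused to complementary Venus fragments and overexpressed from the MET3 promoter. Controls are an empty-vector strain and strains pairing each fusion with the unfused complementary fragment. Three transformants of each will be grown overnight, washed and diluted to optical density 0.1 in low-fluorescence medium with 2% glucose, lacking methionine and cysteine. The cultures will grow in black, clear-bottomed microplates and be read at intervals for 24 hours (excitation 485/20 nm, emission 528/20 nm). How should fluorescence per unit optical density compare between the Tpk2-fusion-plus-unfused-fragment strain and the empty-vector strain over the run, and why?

We might expect these two strains to match, since neither has an interacting pair of fusions. But one overproduces an active kinase, and the reader collects light from the whole well, so let's compare the possible sources.

First, the Venus fragments can assemble unaided. If we allow roughly 1,000 to 10,000 assembled molecules per cell and 20 million cells per mL at an optical density of 1, we get about 0.03 to 0.3 nM Venus. That is a small signal.

Now we put flavins beside it. Candida albicans secretes riboflavin, which is excited at 485 nm and emits near 525 nm. It is roughly a tenth as bright as Venus through these filters, so a few nanomolar would match our estimate, and 100 nM would swamp it. PKA activity promotes riboflavin production in this organism, and our control has extra Tpk2 without extra Bcy1 to restrain it. Washing and low-fluorescence medium lower the starting background, but everything secreted afterwards stays in the well.

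We also have to consider the denominator. With doubling times of roughly 1.5 to 2 hours, growth should slow by about 8 to 12 hours, while flavin can keep accumulating. Tpk2 also encourages filamentation and clumping, which make optical density less reliable, though that is probably the smaller effect.

We should therefore expect the strains to start fairly close, with the Tpk2 control then rising clearly above the empty vector in fluorescence per unit optical density, especially late in the run. The likeliest main cause is secreted riboflavin, and the signal could rival that of the real pair without indicating any association. To confirm this, we would read cell-free supernatant alongside washed cells and include a strain overexpressing untagged Tpk2. For the interaction itself, we should use washed exponential-phase cells, preferably by microscopy or flow cytometry.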